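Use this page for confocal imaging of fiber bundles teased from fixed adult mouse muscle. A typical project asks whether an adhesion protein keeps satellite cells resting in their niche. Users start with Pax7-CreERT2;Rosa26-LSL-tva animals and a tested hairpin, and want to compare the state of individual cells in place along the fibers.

1. Pilot the delivery below, because it has worked unevenly across laboratories. Count labeled cells among all Pax7+ cells to decide how many bundles you need. Add TVA-negative animals for background and EdU during dosing to detect preferential labeling of cycling cells.
2. Keep needles and injury agents away from the muscle. RCAS does infect dividing cells more readily, but damage disrupts the resting niche you came to study.
3. Three days after tamoxifen, begin three daily tail-vein injections of concentrated RCASBP(A) encoding mCherry and the targeting or scrambled shRNA. Repeated doses can mark enough cells without injury.
4. Inspect some animals at 72 hours. Dark fibers then support reading later fluorescence as fusion.
5. Harvest three weeks after dosing, and fix before teasing, because handling live tissue activates satellite cells.
6. Check the controls first. Their marked cells should be more than 95% Pax7+ and less than 5% MyoD+.
7. Compare MyoD fractions by mouse, and use companion cross-sections to calculate marked fibers per marked single cell. Increases indicate exit from quiescence, although the marked cells may be only a subpopulation.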